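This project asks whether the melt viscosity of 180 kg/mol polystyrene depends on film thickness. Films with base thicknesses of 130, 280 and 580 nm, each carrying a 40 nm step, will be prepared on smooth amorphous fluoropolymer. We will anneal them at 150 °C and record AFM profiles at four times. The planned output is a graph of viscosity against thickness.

The natural first analysis, a no-slip fit, would create a false thickness trend. Although slow flow reduces slip, the slip length b here plateaus at 300–350 nm above roughly 100 kg/mol, a scale set by monomer size times monomers per entanglement. Only short chains have tens of nanometres. Apparent viscosities would be low by 1 + 3b/h₀, where h₀ is base plus half the step: roughly eightfold, fourfold and nearly threefold. We will therefore take viscosities from matched films on silicon, fix them, and test whether one b describes all three fluoropolymer samples.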